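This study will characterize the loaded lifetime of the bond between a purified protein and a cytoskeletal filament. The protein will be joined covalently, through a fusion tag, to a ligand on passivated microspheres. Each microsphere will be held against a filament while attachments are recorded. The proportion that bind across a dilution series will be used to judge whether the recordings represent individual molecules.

A microsphere will be classed as active after at least two separate loaded events. Accepting any binding would overstate activity, because protein can adsorb despite passivation and yield one event, probably as it is dragged off the surface. Single-event microspheres will be reported separately, included in the number tested and excluded from lifetime estimates.

Support for this rule is qualitative and limited to one protein. We will therefore validate it with microspheres that lack the ligand but receive the full fusion and otherwise identical handling. Protein-free controls will also be run, although they cannot detect adsorption. If ligand-free microspheres pass, we will improve washing or raise the threshold.

Contact will last at least 6/k, where k is the event rate among repeat binders. We will target an active fraction of 0.1, at which about 5% of active microspheres should carry several molecules. Lifetimes will come from those with tens of events and no multistep releases.

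The rule presumes that the protein survives pulling and rebinds observably. Passing it will not establish that the protein is monomeric.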